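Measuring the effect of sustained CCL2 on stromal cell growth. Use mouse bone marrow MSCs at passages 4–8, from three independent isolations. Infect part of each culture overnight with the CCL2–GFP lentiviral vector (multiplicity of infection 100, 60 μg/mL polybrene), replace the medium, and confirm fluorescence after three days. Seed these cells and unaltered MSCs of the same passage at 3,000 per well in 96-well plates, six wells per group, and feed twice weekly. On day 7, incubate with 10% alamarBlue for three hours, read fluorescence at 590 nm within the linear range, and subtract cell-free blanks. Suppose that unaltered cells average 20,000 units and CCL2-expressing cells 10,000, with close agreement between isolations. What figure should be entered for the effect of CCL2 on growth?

The obvious entry is a 50% reduction in viable cell signal. However, only the CCL2 cells went through transduction, and the conditions were harsh. Polybrene at 60 μg/mL is roughly ten times the usual dose, and even ordinary doses can slow MSC proliferation well after washout. A multiplicity of 100 adds further stress. Losing just one doubling in seven days would explain the whole difference, and it would recur in every isolation. Separating this from CCL2 requires a GFP-only vector control with matched virus and polybrene, preferably with both doses reduced. No figure can therefore be entered for CCL2. Record only that transduced cells gave half the signal of unaltered cells.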